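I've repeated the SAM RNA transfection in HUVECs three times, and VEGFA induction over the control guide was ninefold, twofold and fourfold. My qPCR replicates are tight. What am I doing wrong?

Possibly nothing, since VEGFA rose all three times. Tight qPCR replicates only show that the measurement is precise, and your range is about two cycles between experiments. I'd check these sources of variation, in order:

1. The baseline may be moving. HUVECs express little VEGFA, and it rises with hypoxia and stress, so small changes in the control swing the ratio. Use one lot at passages 3 to 5, at 70 to 80% confluence, with the same medium volume and feeding schedule.

2. Delivery may vary, which matters when several RNAs must reach each cell. Use single-use aliquots and one master mix, and include a GFP mRNA well each time.

3. Harvest timing may differ. Activation from RNA is transient, so compare 12, 24 and 48 hours once, then stick to the best.

4. Your reference gene may shift. GAPDH responds to hypoxia, so try RPLP0 and TBP together.

The quickest check is to compare your existing ΔCt values across runs. If the controls move while the targeted samples hold steady, it's the baseline. The reverse points to delivery or timing.

Next time, transfect three separate wells per condition and add untreated cells to reveal any effect of transfection itself. If the control guide sits well above both untreated and GFP wells, try titrating down just the MS2-p65-HSF1 mRNA, since an excess can activate some promoters without a targeting guide. If the spread persists, report each experiment with the geometric mean, currently about fourfold, and do paired statistics on ΔCt.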